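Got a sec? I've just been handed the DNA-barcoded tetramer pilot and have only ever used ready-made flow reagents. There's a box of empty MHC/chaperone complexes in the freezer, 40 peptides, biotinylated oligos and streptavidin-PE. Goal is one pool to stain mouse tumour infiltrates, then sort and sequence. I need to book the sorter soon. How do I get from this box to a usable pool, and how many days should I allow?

You load each peptide separately, which displaces the chaperone, attach the loaded MHC to barcoded streptavidin-PE, then block, wash and pool. Allow three days for preparation and two for validation, but book the sorter about three weeks out to cover a rehearsal and a repeat.

First check that the MHC is biotinylated, the allele matches your mice and peptides, and the oligos suit your sequencing chemistry. I'm assuming the chaperone is TAPBPR. Rehearse these starting conditions with a known binder and an irrelevant binding peptide.

1. On day 1, dissolve the peptides at 10 mM in DMSO. Mix about 5 µg of MHC per well with a 20- to 50-fold molar excess of peptide, keeping DMSO below 2%. Leave for an hour at room temperature, then overnight at 4°C. Don't skip the overnight step, especially with H-2Dd, where even strong binders can displace TAPBPR slowly and short loading weakens staining.
2. On day 2, separately incubate streptavidin-PE with each barcode at 0.5 to 1 oligo per streptavidin for 30 minutes on ice. Spin plates before opening to prevent barcode carryover.
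3. Add each to its matching MHC in five portions, ten minutes apart, finishing at three to four MHC per streptavidin. Check whether the label's concentration includes the PE.
4. Block with 25 µM free biotin for 30 minutes.
5. On day 3, wash each four times in PBS on a 100 kDa filter to remove released chaperone and free oligo. Run a little of each on SDS-PAGE beside a no-peptide control. A band near 48 kDa is bound TAPBPR, which won't wash out and could swap peptides within the pool. If you see it, check that the peptide binds, load for longer and rewash before pooling. Store separately at 4°C in the dark for up to three weeks, without freezing.
6. On days 4 and 5, titrate a small pool around 0.5 to 5 µg/mL per tetramer on known positive and negative cells, and confirm barcode recovery by PCR.

On sort day, pool, concentrate if necessary and spin out aggregates. Pretreat cells with 50 nM dasatinib for 30 minutes at 37°C, add Fc block and salmon sperm DNA, and stain before adding antibodies. Wash out any DNase from the tumour digest beforehand, because it destroys barcodes.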